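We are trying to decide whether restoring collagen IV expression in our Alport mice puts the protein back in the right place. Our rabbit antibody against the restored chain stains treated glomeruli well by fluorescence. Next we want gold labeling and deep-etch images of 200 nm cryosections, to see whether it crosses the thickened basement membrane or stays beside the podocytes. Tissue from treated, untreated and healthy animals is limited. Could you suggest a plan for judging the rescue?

Use three antibody layers: your rabbit primary, an unconjugated goat anti-rabbit bridge, and 12 nm gold anti-goat. A gold secondary applied straight after the primary can miss most of a matrix target that stains well fluorescently, probably through poor penetration. You could then mistake inaccessible collagen for failed rescue. The smaller bridge may reach those primaries and give the gold more to hold.

Start with spare healthy tissue, keeping overnight incubations at 4°C and everything else at room temperature.

1. Give mounted sections 20 minutes in 4% paraformaldehyde, followed by a wash and a quench in 50 mM glycine in PBS.
2. Block overnight with 2% BSA in PBS. Choose IgG-free BSA and exclude goat serum, so the blocker does not capture gold.
3. Incubate overnight in primary diluted in blocker, then pass through three PBS washes of 20 minutes each.
4. Incubate in the bridge and wash as before. Two to three hours at the concentration of your fluorescent secondary is a first guess.
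5. Incubate for two hours in gold diluted about 1:15 in blocker.
6. Finish with three PBS washes of 10 minutes each and fixation in 2% glutaraldehyde.

Choose the bridge concentration by counting particles per membrane length against controls missing either primary or bridge. Add an exposed antigen to test the reagents, and a two-layer section to test the benefit, which rests on qualitative evidence from a different protein. Bridging cannot recover epitopes your primary does not bind.

Once healthy tissue shows a clear pattern, label all groups together. Compare each animal's particle distribution across the membrane, using untreated mice to gauge background, and confirm by super-resolution fluorescence if possible. Judge rescue by broad distribution, since up to 10–15 nm of added linkage makes differences of 10–20 nm unreliable.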